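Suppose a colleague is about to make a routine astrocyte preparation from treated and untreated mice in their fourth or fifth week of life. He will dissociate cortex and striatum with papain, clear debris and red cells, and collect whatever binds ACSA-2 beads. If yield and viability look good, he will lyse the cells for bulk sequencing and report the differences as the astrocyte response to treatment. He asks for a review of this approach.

Stain a pilot eluate from each group for O4 before sequencing, and deplete O4-positive cells if they are common or differ between groups. Yield and viability say nothing about identity. In actively myelinating mouse forebrain, about a third of ACSA-2-selected cells can bear this oligodendroglial marker, and an imbalance between groups can imitate a treatment response. The cause is unknown. The figure comes from thin data in one disease-model colony, and age and cleanup may change it greatly.

For the pilot, use ACSA-2 and O4 antibodies, a viability dye and a cell-permeant nuclear dye. Look for O4 on live, nucleated single cells. If these are rare in both groups, the existing protocol stands. If the signal is mainly debris or doublets, improve the cleanup and stain again.

Where depletion is needed, treat both groups alike. After dissociation and removal of debris and red cells, block Fc receptors. Label with anti-O4 MicroBeads (Miltenyi 130-094-543) according to the datasheet, apply the suspension to a magnetic column, and save the flow-through. Label that fraction with ACSA-2 MicroBeads (130-097-678) and collect the retained cells, for which two passes through MS columns are workable. Stain an aliquot with ACSA-2-APC and O4-PE, each at 1:75, for 15 minutes at 4 °C, then add DAPI and measure purity by flow cytometry.

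Most of the O4 signal goes, and purity can reach roughly 85%, which is only a planning figure. The added sort may cost astrocytes, and its influence on expression has not been established. Any myelin genes among the eventual hits remain possible carry-over until their transcripts are located within astrocytes.

Finally, because the beads could hide O4 from the stain, process halves of one suspension with and without depletion. Compare astrocyte recovery and use qPCR to measure Mag or Mog relative to an astrocyte marker. Adopt depletion if recovery is acceptable and those transcripts drop, and change to fluorescence sorting if not.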